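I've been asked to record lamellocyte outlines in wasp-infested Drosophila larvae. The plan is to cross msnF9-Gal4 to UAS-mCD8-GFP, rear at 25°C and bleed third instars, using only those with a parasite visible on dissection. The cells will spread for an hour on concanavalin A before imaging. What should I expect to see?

Larvae that escaped the wasps would offer few lamellocytes, but dissection excludes those.

I do pause over a driver that starts only during differentiation, in a cell that forms within about two days. In RNAi work that risks false negatives, probably because protein made earlier hasn't had time to disappear. For a knockdown I'd choose Tep4-Gal4, which is active in both progenitors and lamellocytes, and validate it with frl RNAi.

That difficulty needs an existing protein that I'm trying to remove, however, and this cross only adds one. GFP builds up once the driver is on, and nothing has to decay before I can see it. Labelling differentiated cells is just what a marker driver is for.

I expect large, flat lamellocytes with green membranes. I'll keep msnF9-Gal4, set up the cross as written and trace the outlines.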